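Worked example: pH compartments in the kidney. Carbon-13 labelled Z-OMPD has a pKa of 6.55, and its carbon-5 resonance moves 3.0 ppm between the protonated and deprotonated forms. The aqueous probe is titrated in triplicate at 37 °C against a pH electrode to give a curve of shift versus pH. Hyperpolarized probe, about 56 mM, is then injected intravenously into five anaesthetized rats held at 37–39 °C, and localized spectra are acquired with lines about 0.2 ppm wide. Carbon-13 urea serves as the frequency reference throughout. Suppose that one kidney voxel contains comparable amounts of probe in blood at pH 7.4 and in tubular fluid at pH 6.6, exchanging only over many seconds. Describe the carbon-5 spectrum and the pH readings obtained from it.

I start with the deprotonated fractions from the Henderson–Hasselbalch equation, which are 0.88 at pH 7.4 and 0.53 at pH 6.6. Multiplying by 3.0 ppm puts the signals about 2.63 and 1.59 ppm from the fully protonated position. Proton exchange is fast, so each compartment gives one averaged line.

Could movement between compartments merge those lines? Their separation is tens of hertz at typical imaging fields, so merging would require exchange within roughly ten milliseconds. Exchange over many seconds is far too slow.

Next I ask whether the aqueous curve transfers to tissue. Temperature is nearly matched, the probe is greatly diluted after injection, and urea removes shared field offsets. Ionic strength or protein binding could still move the pKa, and I would allow roughly 0.1 unit, giving a similar error in pH. A small, hydrophilic anion is unlikely to bind extensively. The curve's slope is about 0.75 ppm per pH unit in blood and 1.7 in tubular fluid, so a stray 0.05 ppm would cost about 0.07 and 0.03 units respectively. These effects are much smaller than the 0.8-unit difference.

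I therefore expect two well-resolved carbon-5 peaks about 1.0 ppm apart, or five linewidths, with comparable areas provided relaxation has been similar. Fitted separately against urea, they should read about pH 7.4 for blood and 6.6 for tubular fluid, with the blood value somewhat less precise because it lies on the flatter part of the curve.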